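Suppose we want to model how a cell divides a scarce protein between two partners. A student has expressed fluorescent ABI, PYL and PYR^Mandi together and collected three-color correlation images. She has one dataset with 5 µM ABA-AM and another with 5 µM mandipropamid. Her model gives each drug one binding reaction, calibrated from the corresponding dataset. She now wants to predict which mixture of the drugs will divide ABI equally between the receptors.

Five micromolar ABA-AM is a high dose for cells containing a modified ABA receptor. At that concentration PYR^Mandi still responds weakly to its parent's ligand, even while PYL competes for ABI. Her model omits that reaction, so it counts some bound ABI as free and can predict the wrong mixture. The reverse reaction, mandipropamid activating PYL, should be undetectable.

She must therefore quantify both receptors under each drug. Using cells with intensities matched within threefold, she divides each cross-correlation amplitude by each of its two autocorrelation amplitudes and takes the larger ratio. A weak curve counts if a diffusion fit gives sensible parameters, while noise that will not converge scores zero. She subtracts that day's unlinked control and normalizes to that day's tandem fusions.

Then she titrates ABA-AM down and recalibrates. Near 200 nM the leak should be under about 10%, though evidence is limited and she should measure it herself. Any remainder that matters belongs in the model. She also needs separate efficiencies, because at 500 nM mandipropamid can give nearly twice the intended binding.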